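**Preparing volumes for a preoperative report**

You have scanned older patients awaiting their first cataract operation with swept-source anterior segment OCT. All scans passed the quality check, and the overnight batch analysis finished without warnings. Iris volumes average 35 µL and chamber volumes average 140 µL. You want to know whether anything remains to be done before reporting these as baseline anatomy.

Overnight batch analysis means that nobody inspected the outlines. A scan can pass its quality check while the software cuts off the pigment-shadowed iris root and the pupil margin. Expect irises roughly 3-3.5 µL too small and chambers only about 1% too large.

Display the boundaries on each slice. Above all, pull the root out to the ciliary body junction, since peripheral losses count most. Then repair the pupil edge, posterior iris surface, angle recess and lens surface. Have someone else verify the edits, and report the recalculated volumes.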